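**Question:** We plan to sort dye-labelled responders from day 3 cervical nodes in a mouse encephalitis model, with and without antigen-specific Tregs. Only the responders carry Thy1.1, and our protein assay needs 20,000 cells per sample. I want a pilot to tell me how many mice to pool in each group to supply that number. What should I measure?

**Best answer:** Most people would worry about counting Tregs as responders, but your Thy1.1 gate separates them.

Your design also resembles a risky one, in which an amount at one site stands in for production although departure rates differ. Specific Tregs appear to keep divided responders in the node, so day 3 can show more cells and greater dye dilution even though proliferation is suppressed. Measuring suppression takes consecutive days and several organs.

That error requires an inference about production, however, and you only need to know what is there to collect. Retention may well occur, and any retained cell is available to your sorter.

Just harvest day 3 nodes from three to five mice per group and sort live Thy1.1-positive cells as you normally would. Divide 20,000 by each group's yield per mouse, and round up with your usual margin.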